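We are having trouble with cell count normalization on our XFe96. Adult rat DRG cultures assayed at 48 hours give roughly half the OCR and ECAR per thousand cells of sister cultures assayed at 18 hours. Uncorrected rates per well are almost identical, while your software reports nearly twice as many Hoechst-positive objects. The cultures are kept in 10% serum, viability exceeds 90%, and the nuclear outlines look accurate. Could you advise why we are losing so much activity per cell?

Most likely your cells are not losing activity, and the count is being swollen by non-neuronal cells. Satellite glia, Schwann cells and fibroblasts divide in 10% serum, while neurons do not. In overnight cultures, the few but much larger neurons can supply most of both OCR and ECAR, so extra small cells can halve the average while adding little per well. Completely flat rates do leave room for some neuronal decline, which overall viability would hide.

I would check these in order:

- Compare nuclear size and brightness in your existing images, then stain both time points for NeuN or beta III tubulin. Stable neuron numbers with more non-neuronal nuclei confirm dilution. Fewer neurons mean that growth is also masking neuronal loss.
- Look for tiny, bright fragments, and for clumps at 18 hours that have spread by 48. Glia hugging neurons are easily undercounted early, even with convincing outlines. Keep imaging settings identical and count a few fields manually. EdU labeling between the time points will distinguish division from dispersal.
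- Check that raw rates are comfortably above background. If basal OCR is below about 20 pmol/min, real differences can be hard to see, so plate more cells and confirm that rates scale across a twofold dilution series.

For the next run, seed equal neuron numbers and report rates per well alongside neuronal and non-neuronal counts. Rates per neuron are a useful addition, although they still include the glial contribution. Total protein will not solve this, because it also pools the cell types.

Mainly neuronal measurements may need no purification, but check the non-neuronal share, which could grow by 48 hours. Wash uncoated sister wells repeatedly soon after plating to remove the weakly adherent neurons, and assay them alongside mixed wells at both ages. Stain to confirm that plenty of non-neuronal cells and few neurons remain, then scale their rates to the mixed wells' non-neuronal counts.

If that share matters, enrich the neurons (a 15% BSA cushion mainly clears myelin and debris) and culture in serum-free Neurobasal-A with B-27. Should growth persist, try 1 to 5 µM cytarabine with an untreated control, since it can affect neurons too. If you need to retain the mixed culture in serum, standardize on 18 hours and compare treatments only at the same culture age.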